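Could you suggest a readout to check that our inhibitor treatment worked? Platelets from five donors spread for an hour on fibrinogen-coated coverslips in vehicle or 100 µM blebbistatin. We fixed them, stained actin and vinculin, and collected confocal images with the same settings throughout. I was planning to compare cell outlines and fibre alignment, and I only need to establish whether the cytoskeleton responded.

Platelet outlines and aligned fibres develop under myosin tension, and a little activity is enough to make them look normal. At a few micromolar blebbistatin, the defect therefore shows mainly in molecular packing, which takes super-resolution to measure. Your 100 µM treatment inhibits myosin almost completely, so morphology itself changes and your confocal images are sufficient.

Measure actin alignment and circularity blind, average the cells for each donor and condition, and compare the pairs. Expect lost alignment and irregular outlines. Spread area can stay unchanged even at this dose.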